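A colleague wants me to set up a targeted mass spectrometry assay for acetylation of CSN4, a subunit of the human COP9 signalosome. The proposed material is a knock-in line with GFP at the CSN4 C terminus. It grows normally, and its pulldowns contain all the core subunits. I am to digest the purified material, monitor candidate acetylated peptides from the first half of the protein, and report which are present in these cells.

A quick run could report sites as unmodified when they are acetylated on ordinary CSN4. A terminal tag can suppress modification inside the cell, and no spectrometer can recover an acetyl group that was never there. Good growth and complete assembly do not exclude this. Nor does the distance between my peptides and the GFP, because a terminus can be needed for modification elsewhere.

So the choice of starting material comes before any instrument tuning.

1. I will ask for cells with unaltered CSN4 and a tag on another stable signalosome subunit. If we can afford just one preparation, it will be this one.
2. I will check that the bait recovers CSN4 well, using native lysis and washes mild enough to preserve the complex.
3. I will stain part of the eluate on a gel and make sure that CSN4 separates from the bait and neighboring subunits. Predicted masses are not enough.
4. I will excise and digest the native CSN4 band, confirming its identity from its peptides.
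5. For each site, I will divide the acetylated peptide's peak area by the summed areas of a fixed set of unmodified CSN4 peptides. This corrects for recovery and allows comparisons between samples, although it does not give occupancy.
6. If material allows, I will blot some eluate with two different acetyl-lysine antibodies, since my peptide list may miss acetylated sites.
7. Before accepting CSN4-GFP for routine work, I will process it identically and compare its ratios with those of untagged CSN4.

I should tell my colleague that the concern rests on unquantified blots of one yeast septin, Shs1, and that the mechanism is unknown. CSN4 may tolerate GFP perfectly well, which the last step will reveal. The partner's tag could also have effects. If no partner makes a suitable bait, I will use an antibody against native CSN4 in the parental line.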